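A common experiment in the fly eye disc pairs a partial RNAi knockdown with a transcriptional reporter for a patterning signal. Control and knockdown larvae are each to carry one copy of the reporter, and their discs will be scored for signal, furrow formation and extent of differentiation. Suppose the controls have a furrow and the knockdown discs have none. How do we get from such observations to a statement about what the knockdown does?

Concluding at once that the knockdown blocks initiation could assign the gene to the wrong step. With ey-Gal4-driven Cdc16 RNAi, the furrow forms and progresses poorly, yet it fails to form when dpp-lacZ is also present. Discs with only the reporter still make one.

To see what design is needed, let B be a normal disc's differentiation score. Let K be the change due to knockdown alone, R the change due to the reporter alone, and I any further change when they are combined. Four kinds of animal are possible.

- Controls without the reporter score B.
- Controls with the reporter score B + R.
- Knockdowns without the reporter score B + K.
- Knockdowns with the reporter score B + K + R + I.

Subtracting one reporter-bearing group from the other removes R but leaves K + I. Normal-looking controls suggest that R is small and say nothing about I, since weakened tissue may fail under a burden that healthy tissue bears. Reporter brightness is no safeguard either, as Cdc16 knockdown does not detectably alter total dpp-lacZ intensity or area.

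The procedure follows from these sums. First, choose scores available in all four groups, namely furrow presence and the Elav-positive fraction of the eye field. Second, obtain K from the two reporter-free groups, taking a furrow and photoreceptors at the posterior midline as evidence of initiation. Third, compare knockdowns with and without the reporter to obtain R + I. Ideally use siblings at one temperature, and keep the defect partial so that scores have room to fall. A consistent difference reveals modification by the reporter or something inherited with it.

The known enhancement concerns one dpp-lacZ line, RNAi line and driver, so I may be zero for your combination. If severity matches, use the ordinary two-group design. Until then, name the defect from the pair that yields K alone.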